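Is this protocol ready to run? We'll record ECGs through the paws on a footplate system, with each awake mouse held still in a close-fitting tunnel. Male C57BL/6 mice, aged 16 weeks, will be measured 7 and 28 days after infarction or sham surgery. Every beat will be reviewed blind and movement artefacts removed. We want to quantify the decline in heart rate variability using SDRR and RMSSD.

Best answer: Noisy paw contact is the standard objection, and your beat review deals with it.

What you haven't established is that there's anything much to decline. A procedure that drives healthy values towards their minimum can conceal whatever disease would have subtracted. Your tunnel is a form of restraint, and restrained C57BL/6 mice can have so little variability, probably from sympathetic dominance, that infarction leaves both indices almost untouched. I suspect you'd risk the same false negative, though I can't vouch for your instrument, and findings vary among labs.

Hold off on surgery until you've chosen the strain by its baseline in that tunnel. Take ten-minute recordings from a few acclimatised C57BL/6 mice and C57BL/6 × 129 F1 hybrids. Under restraint, hybrids can show three to four times the variability, with a 60–80% drop after infarction. If yours are severalfold higher, switch, and power for a smaller drop. Half or more of the infarcted males may die, so buy about 2.5 per survivor required.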